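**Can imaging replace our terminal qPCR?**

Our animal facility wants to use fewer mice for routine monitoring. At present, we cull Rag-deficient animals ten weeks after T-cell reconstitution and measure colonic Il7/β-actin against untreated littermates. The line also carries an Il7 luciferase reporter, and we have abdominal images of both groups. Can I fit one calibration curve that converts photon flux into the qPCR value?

**Best answer**

Your groups probably differ in how much epithelium they have. Surplus IL-7 expands this Il7-producing tissue, and T cells reverse the expansion, reducing light. Normalization largely cancels that loss because Il7 and β-actin RNA disappear together. Meanwhile, T cells consume IL-7, apparently easing receptor-dependent repression of Il7, so the ratio can rise. One curve could therefore mislead you.

Keep the qPCR, count epithelial cells, and divide the excised colon's fold change in light by the fold change in cells. Results vary between labs, so check that this estimate follows your qPCR.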